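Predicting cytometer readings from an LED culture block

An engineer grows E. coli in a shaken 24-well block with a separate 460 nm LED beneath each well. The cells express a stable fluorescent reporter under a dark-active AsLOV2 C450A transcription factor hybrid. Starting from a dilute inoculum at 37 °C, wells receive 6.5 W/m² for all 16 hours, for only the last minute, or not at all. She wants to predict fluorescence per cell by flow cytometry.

Most people would first set all three predictions equal, reasoning that no cysteine means no photoadduct. Yet prolonged light can switch C450A without that adduct, probably through flavin photoreduction.

Start instead from how the signal accumulates. Let H be the fully active output, L the off output, and f the off fraction of the period during which the measured reporter was made. Then, approximately,

F = (1 − f)H + fL.

Darkness gives f = 0. The final minute delivers 6.5 × 60 = 390 J/m² after nearly all the reporter exists, so F remains near H. Sixteen hours delivers about 370 kJ/m², enough for switching, so predict F near L.

Fold repression, dark F divided by lit F, therefore approaches H/L. Since heat also produces an off state, estimate L from a dark block at 41 °C, expecting a ratio of roughly ten or more.

The switching threshold is unknown, so test intermediate durations. Measure well temperatures, confirm that an insert-free factor stays active, and define background with factor-free cells.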